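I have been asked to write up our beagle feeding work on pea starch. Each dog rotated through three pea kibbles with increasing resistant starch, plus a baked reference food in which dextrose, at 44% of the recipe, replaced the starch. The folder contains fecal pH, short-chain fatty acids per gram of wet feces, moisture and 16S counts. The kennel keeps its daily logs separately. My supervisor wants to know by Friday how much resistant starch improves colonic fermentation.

That 44% dextrose worries me. So much sugar can cause diarrhea, probably by pulling water into the gut. A sick reference group could show high pH, low fatty acids and shifted bacteria, making any kibble look prebiotic. Findings vary between labs, so I need to see what happened to our dogs.

First I will get the logs and tabulate stool score, fecal dry matter, intake and weight change by diet. I want scores of 3.5–4, where 1 is liquid and 5 is hard. Fecal weights cannot settle this, since liquid stool escapes collection.

Next I will divide wet fatty acid concentrations by the dry matter fraction. That handles dilution, but will not make diarrheic samples a valid baseline.

Then I will run every pairwise contrast. Three similar kibbles, all equally distant from the reference, would point toward the reference. If it caused diarrhea, I will report that as the likely source of the gap and answer Friday's question from the tolerated kibbles alone. Little difference among them would speak only for the range we fed.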